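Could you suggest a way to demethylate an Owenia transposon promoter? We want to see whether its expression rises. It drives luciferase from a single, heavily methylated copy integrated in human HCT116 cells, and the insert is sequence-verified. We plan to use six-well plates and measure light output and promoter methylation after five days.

A broken reporter would be the usual worry, but your sequence verification covers that.

Drug choice in an annelid project raises another question, which is whether a compound is leaving the system where it earned its reputation. A new organism can respond quite differently. In Owenia embryos, decitabine stops the first division, and 5-azacytidine wrecks development without detectable demethylation. That difficulty requires an unfamiliar recipient, however, and only your promoter comes from the worm. The cells that take up the drug and maintain the methylation are human, from a line in which decitabine is well established.

Use the ordinary treatment. Seed sparsely so that the cells keep dividing, give about 0.5 µM decitabine fresh daily for three days alongside solvent controls, and take both measurements on day five.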